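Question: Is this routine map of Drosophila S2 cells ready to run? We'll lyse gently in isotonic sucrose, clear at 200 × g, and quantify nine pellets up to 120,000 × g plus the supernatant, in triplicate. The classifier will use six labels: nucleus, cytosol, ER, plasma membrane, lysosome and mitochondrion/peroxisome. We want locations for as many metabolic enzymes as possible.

Best answer: One label joins two populations before you've seen their distributions. Things that turn up in the same tubes can still peak in different ones, especially as sedimentation rate grows with the square of diameter. Your combined class could therefore hide a distinction that you've already paid to measure.

Gentle lysis and a fine ladder of spins can give mitochondria and peroxisomes clearly different profiles, probably because mitochondria tend to be bigger. In one human line this even beats 8–18% iodixanol for that pair. Reports from other labs are mixed, so test it in your fly cells.

Keep the spins, but split the label. Using full normalised profiles, divide the mean distance between the two marker sets by the mean within each. Do likewise for peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, the hardest pairs in that human line, and merge only those scoring near one.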